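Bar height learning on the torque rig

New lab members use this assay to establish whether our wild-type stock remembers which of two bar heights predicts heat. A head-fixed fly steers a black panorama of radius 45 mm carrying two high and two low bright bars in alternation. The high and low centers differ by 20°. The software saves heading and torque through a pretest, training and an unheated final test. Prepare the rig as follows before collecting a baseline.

1. Put the bars' average elevation at +10°, with centers at 0° and +20°. Arranging them symmetrically around eye level looks natural, but on black, layouts centered at or below the eye's equator can leave almost no measurable memory.
2. Convert angles using height = radius × tan(elevation). Our centers belong 0 and 16.4 mm above the eye. Measure from the eye because retinal position appears to be what counts.
3. Level each head under a scaled eyepiece, with the clamp oriented as in the rig. Upward pitch subtracts from frontal elevation, so a 10° error undoes step 1.
4. Pilot average elevations from −20° to +30° in 10° steps, using separate flies. The starting value may not suit every stock or rig.
5. Choose by the unheated test score, (safe time − punished time)/total time. Do not approve a layout because flies discriminate the bars or escape the heat, since both can persist where memory fails.
6. Compare elevations with a Kruskal-Wallis test, then repeat the chosen setting with fresh flies, because the best pilot score may be partly luck.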